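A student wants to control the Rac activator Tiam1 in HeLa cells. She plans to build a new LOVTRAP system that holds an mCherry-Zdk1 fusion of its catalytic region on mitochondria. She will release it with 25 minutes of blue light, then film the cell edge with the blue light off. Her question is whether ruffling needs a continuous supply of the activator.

Question 1. Would continued ruffling in darkness show that the activator is no longer needed?

Answer. It would not, because the cargo might still be free. With GEF-H1(C53R) in transiently transfected U2OS cells, only about half of cells recapture after lengthy illumination, even with a redesigned anchor. Whether Tiam1 in HeLa cells shares this problem is an open question.

Question 2. How should she build and check her system?

Answer. She should begin with that redesign, NTOM20-CCL-moxBFP-CCL-LOV2, though the case against plain TOM20-LOV2 rests on informal observations. She should image mCherry by epifluorescence before light, after release and through about 30 dark minutes, sampling cytosol clear of the nucleus and dense mitochondria. Successful recapture appears as cytosolic signal heading back to baseline while the mitochondria regain their label.

Question 3. Which cells can answer her question?

Answer. Only cells with confirmed recapture have had the activator withdrawn. She should score that first, report the number rejected, and conclude that ruffling needs a continuous supply if it fades as cargo leaves the cytosol in the remaining cells.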